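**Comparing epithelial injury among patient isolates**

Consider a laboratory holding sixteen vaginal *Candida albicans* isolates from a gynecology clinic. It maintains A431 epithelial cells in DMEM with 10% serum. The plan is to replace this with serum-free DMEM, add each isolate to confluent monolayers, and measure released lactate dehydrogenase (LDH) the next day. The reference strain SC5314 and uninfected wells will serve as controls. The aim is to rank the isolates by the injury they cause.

The infection medium must suit the fungus. Injury requires hyphae and the candidalysin they secrete, and most vaginal isolates filament poorly in serum-free DMEM. SC5314 filaments unusually readily, so it can give a convincing positive control while the isolates falsely appear harmless.

Infect in serum-free, phenol red-free RPMI-1640. Serum is a poor remedy because it adds background LDH and induces hyphal clumps even in weakly filamenting isolates.

Starve confluent monolayers overnight in RPMI without serum. For a well of 5 × 10⁴ cells, replace the medium with 100 µL of infection medium and add 500 yeasts in another 100 µL, giving one yeast per 100 cells. After 24 hours at 37°C in 5% CO₂, centrifuge gently and assay the supernatant. Use controls from the same plate:

Relative damage (%) = 100 × (isolate − uninfected)/(reference − uninfected).

Expect roughly 10–30% for typical isolates. Support for this approach comes from one cell line, so first confirm that a few isolates form hyphae and repeatedly exceed background, and that uninfected monolayers stay healthy.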